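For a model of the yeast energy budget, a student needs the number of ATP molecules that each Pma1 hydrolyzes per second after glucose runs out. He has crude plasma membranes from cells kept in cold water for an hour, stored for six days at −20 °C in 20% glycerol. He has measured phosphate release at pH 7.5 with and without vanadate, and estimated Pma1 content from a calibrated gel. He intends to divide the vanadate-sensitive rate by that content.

Vanadate-sensitive ATP hydrolysis in crude membranes comes from both Pma1 and other ATPases, and the others can keep working when handling has left Pma1 undetectable.

**1. Would his division give the number that the model needs?**

It would not. Starvation lowers Pma1 activity by roughly 80%, which is the biology he wants to capture. Frozen storage adds an artificial loss of about half, even with glycerol, and can push the remainder below detection. His numerator may then consist wholly of oligomycin-sensitive background, while his gel counts Pma1 whether it works or not. He would be dividing the activity of other enzymes by the amount of Pma1.

**2. How should he obtain a usable rate?**

Above all, he should prepare new starved membranes and assay them that day, beside fresh unstarved membranes as a positive control. Portions for protein assays and gels should be set aside before anything is frozen.

Replicate wells receive no inhibitor, 400 µM vanadate or 40 µM oligomycin. Phosphate yield equals specific activity × mg protein × minutes, so 10 µg for 60 minutes at 30 °C should give on the order of 10 nmol from starved Pma1. His 0–100 nmol standards therefore need several points below 10. Provided the strain has no oligomycin-resistant transporter variant, he calculates:

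Pma1 rate = (total − rate with vanadate) − (total − rate with oligomycin).

**3. What should go into the model?**

He divides the fresh, corrected rate in nmol/min/mg by the Pma1 content in nmol/mg, and then by 60, to get turnovers per second. A rate within replicate scatter is reported as undetectable, because it does not prove that turnover is zero. The value also applies only to his assay conditions, and may be substantially higher near pH 6. Since the expected losses rest on limited evidence, he should compare fresh and thawed portions of one preparation before using any stored material.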